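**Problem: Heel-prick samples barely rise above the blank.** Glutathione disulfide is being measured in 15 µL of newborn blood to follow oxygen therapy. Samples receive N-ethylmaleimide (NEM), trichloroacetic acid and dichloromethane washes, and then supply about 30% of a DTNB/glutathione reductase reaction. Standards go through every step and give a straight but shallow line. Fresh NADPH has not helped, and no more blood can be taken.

Replace the dichloromethane with three washes of 1-octanol, five volumes each. For every wash, shake 150 µL of acid supernatant with 750 µL of octanol for two minutes, spin for 30 seconds at 10,000 × g and remove the top layer. Neutralize and assay the bottom layer directly, with no drying step.

Dichloromethane roughly halves the cycling rate when this much extract enters the cuvette, probably because dissolved solvent inhibits the reductase. Your processed standards suffer equally, which keeps the calibration valid but gives back no signal. Octanol is almost insoluble in water and preserves around 95% of the rate, so expect net slopes to nearly double. Avoid chloroform and ethyl acetate, which suppress the reaction further.

Do not skip a wash. Each clears about 80% of the NEM, which is also an inhibitor.

Recalibrate with octanol-washed standards, aiming for the lowest to run at least three times as fast as the blank. If they still lag well behind standards in buffer, test acid alone, then acid with solvent, then both with NEM.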